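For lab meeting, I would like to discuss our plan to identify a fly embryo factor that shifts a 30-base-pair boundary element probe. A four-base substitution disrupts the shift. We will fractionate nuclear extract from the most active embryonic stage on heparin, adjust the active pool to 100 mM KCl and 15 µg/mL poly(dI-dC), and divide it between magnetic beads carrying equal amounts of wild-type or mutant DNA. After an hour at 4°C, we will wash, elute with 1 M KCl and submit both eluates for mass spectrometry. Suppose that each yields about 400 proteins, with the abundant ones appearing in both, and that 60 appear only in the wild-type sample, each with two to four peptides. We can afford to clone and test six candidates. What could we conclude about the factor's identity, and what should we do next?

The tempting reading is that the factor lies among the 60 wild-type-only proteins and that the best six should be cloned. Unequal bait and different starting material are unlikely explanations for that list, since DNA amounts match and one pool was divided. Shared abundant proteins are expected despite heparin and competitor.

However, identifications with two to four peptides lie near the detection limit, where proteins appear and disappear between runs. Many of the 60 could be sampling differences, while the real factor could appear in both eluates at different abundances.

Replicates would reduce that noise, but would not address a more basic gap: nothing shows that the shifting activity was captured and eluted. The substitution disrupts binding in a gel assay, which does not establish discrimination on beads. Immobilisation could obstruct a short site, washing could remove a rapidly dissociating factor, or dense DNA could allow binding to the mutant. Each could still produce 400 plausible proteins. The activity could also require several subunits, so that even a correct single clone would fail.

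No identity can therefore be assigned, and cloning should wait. Would demonstrating capture be enough, though? Even a selectively active eluate could contain hundreds of proteins, and any factor retained by mutant DNA would blur the comparison. Both samples need fewer general DNA binders, and the control needs to lose the factor beforehand.

A preliminary binding round can do both. One half of the pool should be cleared with mutant beads and the other depleted with wild-type beads. Each supernatant should then be incubated with fresh beads of the opposite type, and only these second beads washed and eluted at 1 M KCl for mass spectrometry.

Before submission, gel shifts should confirm that activity stays in the mutant-bead supernatant, largely disappears from the wild-type one, and is recovered from the fresh wild-type beads. Heavy loss on mutant beads would make this scheme unsuitable.

All detected proteins, including shared ones, can then be ranked by wild-type enrichment and abundance, and the leading six expressed alone and in combination. Confidence that the current list cannot justify cloning is high. The crossed purification should improve the contrast, although by how much cannot be predicted.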